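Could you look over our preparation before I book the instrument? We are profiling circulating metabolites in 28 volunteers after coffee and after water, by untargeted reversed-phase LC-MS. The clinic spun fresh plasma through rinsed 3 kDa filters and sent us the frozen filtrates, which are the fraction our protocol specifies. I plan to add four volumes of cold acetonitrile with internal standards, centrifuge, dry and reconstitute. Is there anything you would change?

Your samples have already passed through a 3 kDa membrane, so albumin and the other carrier proteins stayed behind at the clinic.

With whole plasma or serum, I would bring each sample to 1% formic acid by volume before adding acetonitrile. That can strengthen signals and improve repeatability, probably by freeing hydrophobic metabolites that would otherwise leave with the protein pellet. Your filtrates contain essentially no carriers for acid to act on, so keep your plan.

Thaw the tubes on ice and make a pool from equal portions of each. Add 200 µL of cold acetonitrile containing your standards to 50 µL of filtrate, vortex, chill and centrifuge. Expect little or no pellet. Dry equal volumes of supernatant and reconstitute them in your starting mobile phase.

Randomize the injections, keeping each volunteer's pair in one batch, and inject the pool regularly. Ask the clinic for water passed through the same filters as a blank. Finally, describe your findings as changes in the unbound fraction, since that is what you collected.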